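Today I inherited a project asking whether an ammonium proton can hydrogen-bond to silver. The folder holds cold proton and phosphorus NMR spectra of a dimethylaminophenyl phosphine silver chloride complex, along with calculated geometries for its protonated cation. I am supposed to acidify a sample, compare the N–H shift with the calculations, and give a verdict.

An N–H shift says nothing about silver unless silver stays bound. Triflic acid can expel it as AgCl, so I will add one equivalent of HCl cold, letting chloride hold it on phosphorus. Starting at −70 °C, I will warm no further than −50 °C, seeking an Ag–P doublet with protons decoupled. Precedent is slim, making that check essential. The calculations then need redoing for the likely dichloroargentate zwitterion. Even so, a downfield N–H could be pointing at chloride or silver, and I may have to leave the verdict open.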